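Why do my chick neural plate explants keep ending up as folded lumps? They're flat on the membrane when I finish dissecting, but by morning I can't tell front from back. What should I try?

Most likely they're curling before they attach. Isolated neural plate contracts at its cut edges and bends naturally, so it rolls up unless something holds it flat.

First try removing nearly all the liquid around the explant once it's positioned, so that surface tension holds it down, and incubate in a humid box without moving it. Leave a margin of surrounding ectoderm if the experiment allows. On vitelline membrane, use the inner face and keep it taut, with the epiblast's apical surface against it, as in the embryo. On a culture insert, put the basal side down and coat with fibronectin at about 20 µg/ml.

Look after one, three and six hours to separate the causes. Early curling or drifting means poor attachment. If they attach and fold later, that's probably normal neural folding, which needs physical restraint or earlier fixation. Opaque tissue shedding cells suggests damage, so shorten the dissection and any enzyme treatment.

If yours are anterior pieces on vitelline membrane with the node and streak cut out, suspect the open slot. The halves can fold separately, collide and protrude backwards into it, reversing front and back. Push the cut edges together, then burn a close ring of spots in the membrane with a soldering iron at about 250°C to limit spreading while the midline heals.

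If isolated pieces still ball up, embed them in a small drop of neutralised collagen at about 1.5 to 2 mg/ml, holding them flat as it starts to set, and add medium after 30 minutes at 37°C.

Whichever you use, put a spot of DiI on the anterior edge before lifting each piece, and photograph it. You'll then know front from back even if it folds.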